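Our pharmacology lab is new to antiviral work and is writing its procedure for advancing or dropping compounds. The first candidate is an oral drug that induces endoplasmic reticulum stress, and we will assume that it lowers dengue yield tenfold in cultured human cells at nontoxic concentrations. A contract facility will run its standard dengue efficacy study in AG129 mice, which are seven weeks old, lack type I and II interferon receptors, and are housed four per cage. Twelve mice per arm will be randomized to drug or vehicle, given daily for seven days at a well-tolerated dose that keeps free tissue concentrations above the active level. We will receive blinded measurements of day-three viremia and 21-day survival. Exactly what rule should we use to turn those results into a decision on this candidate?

The natural rule is to advance if viremia falls and survival improves, and otherwise drop. Dropping is justified only if these mice can express the drug's mechanism.

Inadequate exposure is answered by the stated tissue concentrations, and overt toxicity by the tolerated dose. Randomization and blinding address bias, provided treatment is not confounded with cage. Twelve mice per arm should reveal a tenfold viremia change at ordinary variability, although survival will be less precise.

The missing receptors are harder to dismiss. They are there to permit infection, but they also remove a pathway this drug might need. Endoplasmic reticulum stress could inhibit dengue directly, by disturbing translation or replication membranes, but it can also amplify interferon responses. The human cell result does not distinguish these routes. If interferon carries the effect, a useful drug could fail in AG129 mice despite ample exposure. That dependence is a possibility, and it weakens only a negative result.

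The rule should therefore be fixed in advance as follows. Advance if day-three viremia falls by at least 0.5 log10, with a 95% confidence interval excluding zero, and survival is no worse, or if survival improves significantly by log-rank test. Drop if survival is significantly worse. Treat any other result as a hold, and repeat the human cell assay with and without type I and II interferon receptor blockade, confirming that the blockade works.

If the antiviral effect persists under blockade, the mouse study was a fair test, so drop the candidate when the interval excludes a 0.5 log10 reduction and repeat the study when it does not. If the effect largely disappears, retest in an interferon-competent system before deciding.

The threshold is a judgment, and the drug's interferon dependence cannot be predicted from these facts. Confidence is high, however, that failure in these mice alone should not eliminate it.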